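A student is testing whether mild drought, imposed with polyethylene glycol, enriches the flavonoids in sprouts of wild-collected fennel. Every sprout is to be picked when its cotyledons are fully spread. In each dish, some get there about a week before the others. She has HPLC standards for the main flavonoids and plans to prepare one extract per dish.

**Does picking at one stage make the sprouts chemically equivalent?**

No. Early and late sprouts may differ more than the treatments do, and may respond differently.

**How could one extract per dish mislead her?**

It blurs those responses. If drought delays sprouts, the altered mixture can also imitate enrichment.

**What should she do instead?**

She should weigh and extract early and late cohorts separately, fit treatment × cohort with dish as a random effect, and compare treatments within cohorts, reporting their shares. The slim evidence comes from melon, so she should pilot this in fennel.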